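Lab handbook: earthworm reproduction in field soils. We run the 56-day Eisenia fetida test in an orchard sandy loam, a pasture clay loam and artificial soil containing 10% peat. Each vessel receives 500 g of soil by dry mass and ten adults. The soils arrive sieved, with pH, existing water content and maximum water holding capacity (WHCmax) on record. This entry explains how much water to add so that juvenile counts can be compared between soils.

1. Aim for equal suction, which governs water availability. The customary 40–60% of WHCmax suits artificial soil, but fine pores grip water so tightly that clay loam can remain too dry for breeding at 60%.

2. Pack triplicates like the vessels, because packing changes the pores, and record dry bulk density.

3. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5 with a suction table and pressure plate. Here pF = log10(suction in hPa).

4. Fit each soil's retention curve. Adopt the artificial soil's suction at 55% of WHCmax, about pF 1.6, as the shared target.

5. Read volumetric content θ there and calculate w = θ × water density/dry bulk density. Each vessel needs 500 g × (w − existing gravimetric content), including dosing solution. Expect roughly 65–80% of WHCmax in field soils, and document it.

6. Mix in the chemical before the final watering, since stirring wet soil compacts it.

7. After two days, confirm that worm-free vessels are within 10% of target water content. Compare control reproduction afterwards, because evidence for this target covers few soils.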